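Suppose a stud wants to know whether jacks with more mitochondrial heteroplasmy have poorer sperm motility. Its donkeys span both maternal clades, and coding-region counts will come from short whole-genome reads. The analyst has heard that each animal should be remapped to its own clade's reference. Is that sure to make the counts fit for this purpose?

Question 1. Does the fix work?

Yes. Donkey reads give far more mixed sites on the opposite clade's reference, and matching largely removes the resulting false clade difference, which would otherwise mix ancestry into the motility analysis.

Question 2. Does a reduced count guarantee a clean sample?

No. Remapping could also push contaminant reads below the calling threshold.

Question 3. Which counts should the analyst use?

Assign clades from a coding-region tree, map Clade A to MK982180 and Clade B to NC_001788 with identical settings, and relate motility to those counts.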